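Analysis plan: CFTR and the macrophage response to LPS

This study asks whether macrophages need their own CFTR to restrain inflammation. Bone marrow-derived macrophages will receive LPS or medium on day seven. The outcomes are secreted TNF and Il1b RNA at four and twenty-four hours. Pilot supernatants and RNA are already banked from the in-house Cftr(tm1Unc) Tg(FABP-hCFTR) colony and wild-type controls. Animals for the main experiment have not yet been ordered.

Donor eligibility. The primary analysis will exclude all carriers of FABP-hCFTR. Their macrophages express the nominally intestinal human transgene at roughly the RNA level of normal mouse Cftr, which is expected to bias the comparison toward no difference. Larger groups and transgene-matched controls would leave CFTR in both arms, and fresh stock is unlikely to differ.

We will use transgene-free Cftr-null mice and wild-type littermates. If intestinal obstruction prevents this, we will use LysM-Cre deletion with Cre-matched controls and measure deletion efficiency.

RNA verification. DNase-treated RNA from day-seven cells will undergo a mouse-specific assay targeting the disrupted region and a second assay detecting human CFTR. Genotyping and the mouse assay cannot reveal human transcript. Every run will include wild-type macrophages, CFTR-expressing human epithelial cells, and reactions without reverse transcriptase.

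If the second assay uses cross-species primers, a product in a sample negative by the mouse assay will be provisionally assigned to the transgene and sequenced to exclude residual mouse RNA. After confirming similar efficiency for both species, we will report abundance as 2^(−ΔΔCt). Here ΔCt equals CFTR Ct minus reference gene Ct, and ΔΔCt equals mutant ΔCt minus wild-type ΔCt.

Protein verification. Lysates will be probed with an antibody recognizing both species, with established transgene-free null cells as the negative control where available.

Primary comparison. Cytokine outcomes will be compared between genotypes only after deficiency is confirmed, with the donor mouse as the unit of analysis.

Pilot material. Banked RNA will undergo the same assays. Until then, pilot mutant cells will be described as lacking mouse Cftr but probably expressing human CFTR. Normal pilot responses will not count as evidence that CFTR is unnecessary. They will not establish rescue either, since the transgene's functional effect is uncertain and would require channel measurements and comparison with transgene-free nulls.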